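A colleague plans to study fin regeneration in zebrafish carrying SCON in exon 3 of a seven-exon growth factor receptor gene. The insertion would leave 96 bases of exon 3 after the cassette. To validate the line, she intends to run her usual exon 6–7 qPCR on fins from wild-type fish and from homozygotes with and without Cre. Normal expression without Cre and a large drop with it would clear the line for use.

I would change the assay before approving this. SCON's donor can splice straight to the next native exon, which here would remove the last 96 bases of exon 3. Her exon 6–7 primers would count that message as though it were whole. At an affected mouse locus, skipping takes a minority of transcripts before Cre and virtually all of them afterwards, so a line can pass both of her tests while splicing wrongly. Labs don't all see the same thing, and she needs to look in her own fish.

The main addition is a qPCR spanning the exon 3–4 junction, run beside her existing assay in all three groups. For each assay, ΔCt is target Ct minus reference gene Ct, and ΔΔCt is the sample's ΔCt minus that of wild type. Then 100 × 2^(−ΔΔCt) gives percent of wild type. A lower value at 3–4 than at 6–7 points to missing sequence.

She should also run RT-PCR from exon 2 to exons 4 and 5, and sequence even the weakest extra band. A skipped product will be 96 bases short, while retained SCON adds 189 bases before Cre or 55 after it. Seeing the 55-base addition isn't enough, since both products can coexist. I'd be satisfied by normal splicing and a wild-type 3–4 level before Cre, followed by retention alone with both primer pairs.

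The site bothers me too. Dropping 96 bases preserves the frame, and I have a suspicion that a receptor lacking 32 amino acids might still signal. My first try would be a position where the lost length isn't a multiple of three and the new junction soon runs into a stop. That won't stop skipping, but my bet is that it kills the product. She should confirm that at the protein level if she can.

My recommendation is to move the site before injecting and add the 3–4 assay. If Cre-negative fins show skipping, she should score regeneration against both those fish and wild types.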